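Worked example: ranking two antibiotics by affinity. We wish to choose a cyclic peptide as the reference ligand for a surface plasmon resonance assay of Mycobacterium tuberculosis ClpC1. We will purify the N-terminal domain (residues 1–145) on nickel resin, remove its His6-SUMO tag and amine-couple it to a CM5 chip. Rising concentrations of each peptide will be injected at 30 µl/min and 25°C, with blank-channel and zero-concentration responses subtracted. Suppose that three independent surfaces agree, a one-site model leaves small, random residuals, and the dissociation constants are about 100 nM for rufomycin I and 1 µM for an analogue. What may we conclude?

Let's follow one ClpC1 domain onto the chip. It loses its SUMO tag, spends several minutes in mildly acidic coupling buffer, and is tethered to dextran through a lysine or its amino terminus. It then sits in running buffer at 25°C, meeting pulses of peptide. Some copies may unfold or have their pocket blocked, particularly as the amino terminus lies near the binding site. Those copies mostly lower the maximum response without changing the affinity of the rest. To reverse our ranking, coupling would have to shift the relative affinities more than tenfold. Both peptides meet the same surface and probably use the same pocket, and a substantial mixture of altered sites would tend to spoil the one-site fit, so that is unlikely.

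We should also ask whether the domain is unchanged after each pulse. Rufomycin I carries an epoxide, which could react with a nearby protein nucleophile while bound. If that happened appreciably within minutes, we would see incomplete dissociation, a rising baseline and shrinking capacity. Small, random residuals on three surfaces argue against this, and slow chemistry over days would matter little to these measurements.

Finally, we can follow the peptide, which is hydrophobic and could be lost to tubes while awaiting injection. To explain the whole gap, the analogue would have to suffer about 90% loss while rufomycin I suffered almost none. Nothing here suggests such a difference between related compounds.

We may conclude that rufomycin I binds the immobilised N-terminal domain about ten times more tightly than the analogue, roughly 100 nM against 1 µM, or about 5.7 kJ/mol at 25°C. It is the sensible reference ligand of the two. The ranking applies to binding under these conditions and does not itself establish antibacterial potency.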